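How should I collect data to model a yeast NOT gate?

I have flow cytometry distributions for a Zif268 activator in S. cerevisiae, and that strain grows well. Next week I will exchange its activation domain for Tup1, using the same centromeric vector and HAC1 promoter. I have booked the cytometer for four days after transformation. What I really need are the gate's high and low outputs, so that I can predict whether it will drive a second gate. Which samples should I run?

Change the repressor first, or you may have nothing to run. Zif268–Tup1 can leave colonies too small to pick after a week, even with your vector and promoter. Its nine-base site has roughly 90 chance matches in yeast, and silencing one essential gene could halt growth. A healthy activator tells you nothing about that.

Build TetR, an SV40 nuclear localisation linker and Tup1, in that order, under the HAC1 promoter. TetR uses a 19-base operator, and this fusion permits normal growth. Put four tet operators into a TEF1 reporter promoter.

For the high output, run that modified reporter without repressor. For the low output, run it with repressor. Subtract autofluorescence from both. Give your model the full distributions, since a small bright minority may persist, and check that 50 µM tetracycline restores expression throughout.

The growth evidence is qualitative and the off-target explanation is inferred. If your circuit requires Zif268, transform both versions into the final strain side by side, and book the cytometer once you have colonies.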